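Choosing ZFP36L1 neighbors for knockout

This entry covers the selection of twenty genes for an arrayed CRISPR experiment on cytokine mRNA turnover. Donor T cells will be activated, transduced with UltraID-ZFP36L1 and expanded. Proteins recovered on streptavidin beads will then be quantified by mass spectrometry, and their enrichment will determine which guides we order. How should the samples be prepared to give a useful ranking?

1. Label with 500 µM biotin for 16 hours at 37°C. The usual 50 µM for 10 minutes works in FLYRD18 cells but gives no clear labeling in expanded human T cells, so you could end up ordering guides against bead background.
2. Use only cultures with confirmed fusion expression. Extra biotin cannot make up for absent enzyme.
3. Process UltraID-GFP cells alongside, matching solvent and activation state. They show what the ligase labels without the bait.
4. Include transduced cells with no added biotin. Medium containing about 50 nM is workable but may cause some labeling itself.
5. If the ranking must reflect a particular stage, label separate cultures for 2 to 3 hours, starting at 500 µM. The data are usable, although overall bait and control profiles differ only slightly.

Why the brief pulse fails is unsettled. The cells' carboxylases might leave too little biotin, ligase levels might be low, or biotin might enter slowly. The starting recipe is identical in each case, so label overnight and select genes by enrichment over UltraID-GFP.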